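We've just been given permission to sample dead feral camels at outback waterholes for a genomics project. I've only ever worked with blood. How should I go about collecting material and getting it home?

I'd take small pieces of ear and muscle from the freshest animals into 95 to 100% ethanol. Decay matters most, so if there is a cull, arrange to sample within hours.

1. Arrange Q fever screening and vaccination at least a month ahead, and take gloves, eye protection, P2 masks, a companion and satellite communications. Leave unexplained sudden deaths uncut, especially with bloody discharge, and call the Emergency Animal Disease Hotline.

2. Photograph each animal and record its location, sex and condition. Choose carcasses clear of the water, since wet tissue rots quickly.

3. From fresh animals, take shaded ear skin and muscle from beneath a clean cut. From bloated ones, take ear or lower leg skin, and from dried remains, take a tooth or petrous bone, plus skin and any deep muscle. Remove hair and dirty surfaces, change blades between animals, and clean tools with 10% household bleach followed by water.

4. Cut tissue under 5 mm thick and put it in ten volumes of undenatured ethanol, in duplicate O-ring tubes. Overfilling with tissue is the usual mistake. Use pencil or solvent-proof labels, and keep dry bone in paper envelopes with silica gel.

5. Keep tubes in a car fridge, replace the ethanol after a day or two, and store at minus 20 °C once home. From mummified animals, also bag a generous piece of deep muscle and freeze it at minus 20 °C without ethanol. In mummified dolphins, this sheltered tissue yields less DNA than skin but can keep longer fragments. Results vary and camels may differ, so compare fragment size and camel DNA content between tissues from a few animals.

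6. Drive them back if possible, since ethanol is dangerous goods for air travel. Check interstate biosecurity rules, and obtain any overseas import permit before collecting, as it may dictate the preservative.

Salt-saturated DMSO and EDTA solution (DESS) is a good nonflammable alternative if you're flying. For long reads or a reference genome, freeze very fresh tissue in a charged dry shipper.

At home, digest about 20 mg overnight with proteinase K at 56 °C using a tissue kit. Expect shorter DNA than you get from blood, and size a few extracts before choosing a library method.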